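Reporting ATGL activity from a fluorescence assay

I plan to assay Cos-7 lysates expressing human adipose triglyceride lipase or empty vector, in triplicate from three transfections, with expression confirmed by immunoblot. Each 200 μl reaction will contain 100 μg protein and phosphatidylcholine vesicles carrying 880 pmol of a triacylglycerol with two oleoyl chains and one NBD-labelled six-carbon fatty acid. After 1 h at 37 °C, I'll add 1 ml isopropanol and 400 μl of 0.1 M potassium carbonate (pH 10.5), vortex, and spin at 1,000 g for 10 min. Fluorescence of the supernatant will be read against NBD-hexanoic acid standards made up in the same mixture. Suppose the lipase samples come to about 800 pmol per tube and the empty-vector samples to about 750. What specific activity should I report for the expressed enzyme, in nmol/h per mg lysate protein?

The stop mixture contains no water-immiscible solvent. One millilitre of isopropanol and 0.6 ml of dilute aqueous solution form a single phase, and roughly 25 mM carbonate is far too little to salt it apart. Spinning removes precipitated protein, but uncleaved triacylglycerol, at only about 0.55 μM, will largely remain in the supernatant. It carries the same NBD group as the product, so both are counted.

Your numbers fit this explanation. The empty-vector reading represents 85% of the input and the lipase reading 91%, as expected if you are measuring total label. Subtraction gives 50 pmol/h per 0.1 mg, or 0.5 nmol/h per mg, but that difference could reflect recovery or differing fluorescence of substrate and product.

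You should not report a specific activity from these data. Repeat with a true two-phase extraction, using methanol/chloroform/heptane and alkaline carbonate, and read the upper aqueous phase, or separate the products by TLC. Confirm that a no-lysate blank reads low, spiked NBD-hexanoic acid is recovered, and release is linear with time before subtracting the empty-vector rate.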